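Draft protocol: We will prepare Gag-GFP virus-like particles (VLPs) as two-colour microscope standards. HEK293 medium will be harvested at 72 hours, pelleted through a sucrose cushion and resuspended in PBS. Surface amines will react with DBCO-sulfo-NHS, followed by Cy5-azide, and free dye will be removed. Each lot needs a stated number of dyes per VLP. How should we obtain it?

Comments: The number is meant to describe one component, but the reaction acts on everything in the pellet. A shared total flatters whichever component gets the credit. Iron assays likewise overstate the mass of citrate-etched magnetic nanoparticles, because dissolved iron counts too.

Your cushion also collects extracellular vesicles, so bulk Cy5 would certify standards far brighter than they are. Although both particles bud from the same cells, the vesicle minority can take nearly all the dye, leaving about 5% of VLPs detectably labelled. Test whether vesicles explain the signal:

1. Count VLPs by fluorescence nanoparticle tracking and all particles by scattering. The vesicle fraction is f = 1 − VLPs/total.
2. Measure mean dyes per particle, M, subtracting a control without DBCO.
3. Label vesicles from mock-transfected cells, matching culture history, vesicle concentration and reaction conditions, to obtain their mean, E.
4. Calculate dyes per VLP as (M − fE)/(1 − f), propagating replicate errors.
5. Image both colours, and state what share of GFP-positive particles carries Cy5.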